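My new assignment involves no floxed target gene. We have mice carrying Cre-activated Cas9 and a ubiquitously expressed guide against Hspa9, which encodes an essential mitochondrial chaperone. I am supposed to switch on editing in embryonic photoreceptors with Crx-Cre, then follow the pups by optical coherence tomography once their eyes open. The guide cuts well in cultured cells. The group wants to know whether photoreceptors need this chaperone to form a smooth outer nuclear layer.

Since the guide is everywhere, Cre alone decides which tissues get edited. That makes the driver just as important as it would be with a floxed allele. The 12-kb Crx promoter line would turn Cas9 on permanently in pigment epithelium and parts of the brain, which also depend on Hspa9. My scans might then show a buckled layer without telling me whose injury buckled it.

I will therefore build the cross around the 219-kb BAC-Crx-Cre and verify its provenance. Before scanning anything, I want tdTomato reporter sections showing red photoreceptors beside negative pigment epithelium, and I will look at bipolar cells too. Editing can be mosaic, so I also need HSPA9 staining on sections.

I will collect some eyes at postnatal day 9, before imaging begins, and log weights and tooth alignment. Whorls or runts will send me looking for edits beyond the neural retina. Smooth layers will not mean the gene is dispensable, because outer segments may still be absent. The precedent here is narrow, so my own controls must support the claim.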